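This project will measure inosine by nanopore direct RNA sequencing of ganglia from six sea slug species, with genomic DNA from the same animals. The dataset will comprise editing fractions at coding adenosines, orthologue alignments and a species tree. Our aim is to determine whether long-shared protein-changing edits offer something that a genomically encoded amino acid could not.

We will retain edits restoring ancestral residues, since past tolerance of G does not establish compensation. Omitting each tested descendant, we will count ancestral recoding and silent sites edited above 10% (N, S) and below 5% (Nw, Sw).

Assuming weak sites favour A, valueless editing allows at most NA = S × Nw/Sw strong sites favouring A, with the remainder favouring G. We will test whether A-to-G substitutions fall below NA × RN + (N − NA) × RS, where RN and RS are nonsynonymous and synonymous background rates.

Because cephalopod findings remain contradictory, we will separately vary species inclusion and ancestral editing criteria.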